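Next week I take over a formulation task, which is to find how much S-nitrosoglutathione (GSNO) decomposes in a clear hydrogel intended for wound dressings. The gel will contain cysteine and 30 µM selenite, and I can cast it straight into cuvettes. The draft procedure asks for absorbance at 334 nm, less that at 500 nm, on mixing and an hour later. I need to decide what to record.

In buffer, cysteine with roughly 10 µM selenite or more gives falling and then rising absorbance, as secondary products form. Late readings understate decomposition despite the A500 correction, so my gel needs checking. Extent is readable in buffer at 0.5–3 µM, but that wouldn't answer for 30 µM. I'll scan throughout the hour, with and without GSNO, and plot A = A334 − A500. I'll keep the endpoint only if there is no rebound and the blank doesn't rise, and report any rebounding run as at least (A_start − A_min)/A_start decomposed, with the minimum's time.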